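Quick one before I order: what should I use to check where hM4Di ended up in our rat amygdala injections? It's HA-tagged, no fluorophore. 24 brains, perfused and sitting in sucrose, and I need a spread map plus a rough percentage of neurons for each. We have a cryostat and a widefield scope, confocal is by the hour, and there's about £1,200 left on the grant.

Use anti-HA immunofluorescence with a NeuN counterstain. I'd order Cell Signaling's rabbit monoclonal anti-HA (clone C29F4), mouse anti-NeuN (clone A60), and highly cross-adsorbed anti-rabbit 568 and anti-mouse 488 secondaries. Make sure the anti-mouse is adsorbed against rat, or it will pick up endogenous IgG around the track. Allow roughly £800 to £1,000, subject to quotes, and borrow secondaries if you can.

Once the brains have sunk, cut 40 µm coronal sections through the amygdala as a one-in-six series, storing spares in cryoprotectant at -20°C. Block free-floating sections for an hour in 5% normal serum with 0.3% Triton, incubate in HA at 1:500 and NeuN at 1:1000 for 24 to 48 hours at 4°C, then use secondaries at 1:500 for two hours and add DAPI. Pilot HA at 1:250 to 1:1000 first, with uninjected tissue and a no-primary control. Check your volumes before ordering, since 24 wells of 0.5 ml at 1:500 need 24 µl per run.

Map spread from widefield tiles at 4x or 10x, tracing each outline onto the matching atlas plate. For the percentage, count about 200 to 300 NeuN-positive cells per injection across three sections, choosing fields in the NeuN channel, and score how many are HA-positive.

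The catch is that hM4Di sits in membranes, so labelled processes can hide cell bodies in the injection core. Count only cells with a clear rim or cytoplasmic signal. If the pilot is ambiguous on widefield, spend the remainder on short 40x confocal stacks of the counting fields only.

If HA is weak, try citrate retrieval at pH 6 and 80°C for 30 minutes, then biotinylated secondary with ABC and DAB, which gives an excellent permanent map but makes double labelling harder. RNAscope against the transgene gives cleaner cell counts, but is unlikely to fit your budget.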